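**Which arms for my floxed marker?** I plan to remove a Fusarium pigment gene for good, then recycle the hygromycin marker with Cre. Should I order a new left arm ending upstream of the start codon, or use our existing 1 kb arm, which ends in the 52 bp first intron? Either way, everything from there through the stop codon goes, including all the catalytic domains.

**Best answer.** Residual enzyme activity is no worry, since no catalytic domain survives.

You would, though, leave foreign sequence in a very small element, which can matter when that element has to work afterwards. In reversible knockouts, loxP in a short intron can weaken the restored gene despite intact splice signals, possibly by hindering splicing. A site just upstream of the start codon can be nearly harmless. Labs' results are mixed, so anyone needing restoration should check both against wild type.

Your deletion is permanent, so the scar has no function left to impair. Use the existing arm, purify a targeted transformant, treat with Cre, and confirm marker loss by PCR as usual.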